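Dear colleague,

An enzymologist who sees no product naturally assumes that none was made. But in hot cell extract, a carboxylase's product can lose its coenzyme A portion by hydrolysis, leaving an acid that the detector misses. Anything measured after an incubation has to survive that incubation first. Keep that in mind as we turn to your project.

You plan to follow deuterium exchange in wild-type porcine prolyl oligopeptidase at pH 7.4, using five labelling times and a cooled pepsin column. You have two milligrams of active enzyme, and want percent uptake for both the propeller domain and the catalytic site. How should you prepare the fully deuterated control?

The customary recipe, hours in denaturant, also leaves your analyte in company that can destroy it, and what gets converted no longer appears where you look. Your protein corresponds to the fragile product, but is also the attacker. Although known for cutting short peptides, it can cleave itself in 6 M guanidine, probably because some molecules stay active while others unfold. You could lose peptides containing proline or alanine, and with them their percent uptake.

The enzymologist can measure the released acid instead, but you need the original peptides. Saturate one portion of folded enzyme with an active-site inhibitor. The dose isn't established, so try a 13-fold molar excess for 30 minutes at 25 °C and test for activity. Give a second portion solvent only, since a covalent inhibitor can hide your catalytic peptide. Then give both three hours at 25 °C in 6 M deuterated guanidine with reductant, and take the vulnerable peptides' masses from the inhibited one.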